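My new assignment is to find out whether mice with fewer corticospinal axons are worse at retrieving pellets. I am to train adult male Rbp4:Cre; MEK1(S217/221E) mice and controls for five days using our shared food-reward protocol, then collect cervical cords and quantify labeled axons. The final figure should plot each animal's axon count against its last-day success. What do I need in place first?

Every point needs a cord and a score from a mouse that finished training in good health. A sick mouse might reach badly whatever its axon count, and deaths would leave me correlating only survivors.

That makes the shared protocol's mild restriction a poor default. These mutants can sicken and die on such diets. The evidence is merely anecdotal, but changing course is cheap. I also know that Rbp4:Cre recombines in liver and that their livers are enlarged, although I would be speculating if I blamed the deaths on that.

I'll remove food for just 2-4 hours before one 5-minute session a day, controls included. Both groups learn in five days that way. I can't count on it keeping them alive, so I'll write down humane endpoints and first track weight, condition and survival in freely fed animals at testing age.

Healthy mice will start at 2 hours. If they hold their weight, look well and give scorable reaches, I'll carry on to histology. If mutants sicken, I'll stop fasting them and won't attribute their poor scores to axon loss.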